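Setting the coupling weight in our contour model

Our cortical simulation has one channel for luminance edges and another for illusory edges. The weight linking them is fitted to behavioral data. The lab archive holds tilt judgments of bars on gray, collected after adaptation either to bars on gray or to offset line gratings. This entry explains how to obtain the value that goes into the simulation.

1. Collect new data before fitting. Aftereffects shrink when adaptor and test backgrounds differ, even at equal mean luminance. The archived illusory-to-bar over bar-to-bar ratio penalizes only its numerator, so it can understate coupling.
2. Draw a black test bar over continuous lines, copying the inducers' orientation, width, spacing, luminance, field and aperture. Set them midway between the adaptor's lines. This preserves context without an illusory edge.
3. Add a version with a 0.5° clearing for a 0.1° bar, jittering ends by up to 0.3°, to control for intersections.
4. Include gray and jittered orthogonal segments to measure the cost of mismatch. Equate mean luminance throughout, and total line length between the segmented versions.
5. Counterbalance blocks and fit P(clockwise) = 1/(1 + exp(−a(x − b))) against orientation x. Subtract each background's unadapted b to cancel additive bias, and check a for increased difficulty.
6. Compare backgrounds within observers, then fit the weight to matched transfer, with bar-to-bar as reference. Report its sensitivity to background, because evidence is sparse and no standard correction exists.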